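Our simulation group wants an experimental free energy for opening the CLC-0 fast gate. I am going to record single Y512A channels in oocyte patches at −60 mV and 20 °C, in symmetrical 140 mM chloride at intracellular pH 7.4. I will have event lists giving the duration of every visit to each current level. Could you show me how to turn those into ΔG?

Use ΔG = −RT ln[Po/(1−Po)], with RT = 2.44 kJ/mol, but first make sure Po describes the fast gate. Despite its suppressed inactivation, Y512A often closes both pores, and some of those closures are short enough to resemble fast events. Leaving them in can make opening look too unfavorable, even after you trim visible gaps. They probably come from the slow gate, though each pore might also have another closed state.

1. Switch to C212S if the simulations can accommodate it. Follow the remaining steps for either mutant.
2. Build three-level event lists from data filtered at 100 Hz, and verify that fast zero-current events average around 10 ms.
3. Drop all zero-current events longer than 50 ms, removing their time from the denominator.
4. Sum the time left with zero, one and two pores open, and compute Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂).
5. Repeat with limits from 40 to 100 ms, since 50 ms is simply a workable choice and lets shorter slow closures through.

Send the group the 50 ms ΔG, its range across limits, and the fraction of time dropped.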